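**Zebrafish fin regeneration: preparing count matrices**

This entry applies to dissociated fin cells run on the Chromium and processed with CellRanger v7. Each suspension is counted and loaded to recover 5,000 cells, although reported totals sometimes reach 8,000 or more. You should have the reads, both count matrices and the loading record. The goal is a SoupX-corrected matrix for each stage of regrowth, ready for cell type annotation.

1. Compare each library's calls with its loading, and draw a histogram of log UMIs. An excess plus a distinct low peak suggests empty droplets or damaged cells. Left in, these can multiply the contamination estimate and cause overcorrection. Libraries showing neither sign can skip to step 5.
2. Repeat `cellranger count` with `--force-cells=6000`. This step matters most, because it excludes most of the surplus while allowing 20% headroom. Do not force a library whose loading count is doubtful.
3. Check that some of the low peak survives. If it has gone, try 7,000, since you may have cut into good cells.
4. Place a threshold in that library's valley, because depth differs between libraries. Cluster and discard the barcodes beneath it, keeping any with distinctive markers, which may be real RNA-poor cells.
5. Cluster the retained cells and run `autoEstCont`. Include the entire raw matrix, which supplies the ambient profile.
6. Repeat at nearby cell counts before using `adjustCounts`, since the headroom is not established for fin. Unstable estimates, or values far above 10%, call for another look at the barcodes.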